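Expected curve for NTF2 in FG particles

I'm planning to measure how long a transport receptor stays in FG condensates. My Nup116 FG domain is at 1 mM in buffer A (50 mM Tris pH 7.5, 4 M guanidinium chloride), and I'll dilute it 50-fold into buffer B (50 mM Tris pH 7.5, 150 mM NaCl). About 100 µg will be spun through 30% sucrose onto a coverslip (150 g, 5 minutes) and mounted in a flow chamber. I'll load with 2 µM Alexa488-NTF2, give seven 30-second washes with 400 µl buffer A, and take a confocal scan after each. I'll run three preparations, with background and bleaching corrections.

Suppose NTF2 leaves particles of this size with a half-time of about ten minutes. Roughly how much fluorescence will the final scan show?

As written, the final scan will show little more than background, because the washes use buffer A. Its 4 M guanidinium chloride is what keeps your FG domain dissolved at 1 mM in the stock.

The particles form when the 50-fold dilution lowers guanidinium to 80 mM. Washing with 400 µl of buffer A reverses that step, and the flow carries the dissolved protein away. It will also disrupt NTF2 binding and probably unfold the receptor. Expect fluorescence to collapse within the first wash or two, leaving at most a faint residue on the glass. That decay would measure destruction of the particles, so it would say nothing about residence time, and neither background nor bleaching correction could rescue it.

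You probably meant buffer B, and that is what you should wash with. Seven 30-second washes total 3.5 minutes. Assuming roughly exponential loss with a ten-minute half-time, the fraction remaining would be 0.5^(3.5/10), or roughly 78% of the starting signal. Time spent scanning also counts, so an extra 30 seconds per scan would bring this to roughly 62%.

With buffer B, the cohesive Nup116 particles should persist over these few minutes, and you can confirm their outlines in transmitted light as you scan. Record actual elapsed times, and extend the series to 20–30 minutes so that the fit covers two or three half-times.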